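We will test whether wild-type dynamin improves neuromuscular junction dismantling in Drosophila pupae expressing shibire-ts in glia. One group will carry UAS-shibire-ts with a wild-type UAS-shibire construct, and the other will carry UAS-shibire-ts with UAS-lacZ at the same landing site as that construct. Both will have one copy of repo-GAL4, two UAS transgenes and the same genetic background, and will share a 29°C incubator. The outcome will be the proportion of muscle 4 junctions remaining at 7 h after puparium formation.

The two groups will be compared directly. On its own, repo-GAL4 leaves half or more of muscle 4 junctions in place at this time and temperature, which distorts a comparison between animals that have the driver and UAS-only animals that lack it. Here every pupa has the driver, and background, temperature and UAS dose are matched. Whatever the driver contributes is present on both sides, so this question needs no driver subtraction or additional cross.

The work will proceed as follows.

1. We will start both crosses on the same day and rear them at 18°C. Sample size and the definition of an undismantled junction will be fixed before collection.
2. We will collect white pupae from both groups in each session, record the time, and place them together at 29°C.
3. At 7 h, we will dissect, fix and stain both groups with the same solutions. Preparations will be excluded only when damage or failed staining prevents scoring.
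4. A scorer unaware of genotype will classify the muscle 4 junctions in the same abdominal segments of every animal.
5. For each pupa, we will divide undismantled junctions by junctions scored. The pupa will be the unit of replication, because junctions within one animal are not independent.
6. We will estimate rescue as the mean proportion in the lacZ group minus the mean proportion in the wild-type dynamin group. A 95% confidence interval will be obtained by resampling pupae within each group and session.
7. We will plot every animal and report both means, their difference and its interval.

A positive difference means that fewer junctions persist when wild-type dynamin is supplied. If the interval lies wholly above zero, we will conclude that the construct improves dismantling relative to lacZ.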